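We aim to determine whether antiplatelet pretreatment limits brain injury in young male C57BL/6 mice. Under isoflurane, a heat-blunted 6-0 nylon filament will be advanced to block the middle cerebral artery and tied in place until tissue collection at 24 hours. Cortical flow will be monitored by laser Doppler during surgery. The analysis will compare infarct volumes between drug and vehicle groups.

The standard filament suits this design. Bare nylon becomes a problem when it is withdrawn after an hour and a drug is judged on reflow. Untreated mice then recover about 85% of their starting flow, and a collagen coating is used to leave a deficit worth treating. Here the filament stays in until tissue collection, so there is no reflow after withdrawal to obscure a benefit.

Mice will be randomized, and both surgeon and analyst will be blinded to treatment. Each Doppler trace will be scaled to its own baseline, with a drop below 20% required to confirm occlusion. Animals with vessel perforation will be excluded under the same rules in both arms, and all deaths and exclusions will be reported by group.

Infarct volume will be measured on serial sections and corrected for swelling. The primary result will be the difference between group means, with a 95% confidence interval, interpreted as the drug's effect during permanent ischemia. Surgery will proceed with uncoated nylon.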